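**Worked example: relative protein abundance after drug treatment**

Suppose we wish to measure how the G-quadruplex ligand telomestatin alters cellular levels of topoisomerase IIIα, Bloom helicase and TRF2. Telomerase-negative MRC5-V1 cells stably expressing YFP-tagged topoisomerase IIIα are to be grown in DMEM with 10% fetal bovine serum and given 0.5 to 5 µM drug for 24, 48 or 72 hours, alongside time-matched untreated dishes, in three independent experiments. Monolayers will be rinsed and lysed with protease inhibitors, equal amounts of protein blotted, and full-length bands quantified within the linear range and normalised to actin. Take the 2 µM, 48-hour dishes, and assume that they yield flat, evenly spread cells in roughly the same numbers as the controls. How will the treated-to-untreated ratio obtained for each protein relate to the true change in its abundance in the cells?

Each band reports how much intact, extracted protein is present relative to actin, so I ask what could move it if abundance in living cells were unchanged.

Apoptosis could, since caspases cleave proteins such as Bloom helicase, and inhibitors added at lysis cannot undo that. But to halve a band, roughly half the harvested material would have to come from dying cells. I would then expect rounding, shrinkage and fewer cells, whereas these are flat and as numerous as the controls. Rinsing also removes floating cells, so a small apoptotic fraction should shift the ratio by only a few percent.

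I also consider whether the reference moves. Similar density and shape give me little reason to expect much change in actin or protein per cell, and the time-matched controls cover culture age. The YFP fusion runs above endogenous topoisomerase IIIα, so I can read those bands separately.

For the 2 µM, 48-hour dishes, I expect each treated-to-untreated ratio to track the true change in full-length protein, within ordinary blotting error. An unaffected protein should give about 1, and a ratio of 0.5 means about half as much remains.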